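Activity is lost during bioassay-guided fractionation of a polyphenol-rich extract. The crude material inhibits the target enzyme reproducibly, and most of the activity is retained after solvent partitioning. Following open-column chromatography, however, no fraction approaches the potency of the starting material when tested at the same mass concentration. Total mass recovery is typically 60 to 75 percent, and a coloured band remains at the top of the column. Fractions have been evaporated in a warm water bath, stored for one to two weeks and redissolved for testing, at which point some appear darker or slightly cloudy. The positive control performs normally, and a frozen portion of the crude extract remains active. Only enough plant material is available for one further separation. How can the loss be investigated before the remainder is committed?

The likeliest explanation is that active tannins remain on the column, followed by oxidation or precipitation during handling. Lost synergy is less likely. Use existing fractions and a little frozen crude to distinguish them.

1. Recombine the fractions in proportion to yield and assay against the column load at equivalent doses. Restored activity indicates additive or synergistic effects.
2. Extract the coloured band with 70 percent aqueous acetone, remove the solvent, and test it alone and added back, alongside a sorbent blank. Activity implicates retention, although a negative cannot exclude irreversible binding.
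3. Put crude through the same evaporation and storage. A loss implicates handling.
4. Redissolve cloudy fractions in DMSO and compare assay dilutions before and after centrifuging to check solubility.
5. Assay the crude with 0.01 percent Triton X-100, with BSA, and after polyamide treatment. A large drop suggests aggregation or nonspecific tannin binding, which may not merit isolation, although polyamide also removes other phenolics.

If the activity remains worth pursuing, pilot 5 percent of the material on Sephadex LH-20, eluting with ethanol, methanol and then aqueous acetone. Evaporate below 35 °C, freeze-dry and assay immediately. Commit the rest once both mass and activity are recovered, or switch to countercurrent chromatography if adsorption persists.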